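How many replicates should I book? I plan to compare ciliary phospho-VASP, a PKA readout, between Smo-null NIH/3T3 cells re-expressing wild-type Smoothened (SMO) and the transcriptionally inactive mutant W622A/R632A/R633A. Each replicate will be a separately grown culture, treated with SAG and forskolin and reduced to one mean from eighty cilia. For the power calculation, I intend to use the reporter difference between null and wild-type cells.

Best answer: Pseudoreplication, the standard complaint about cilia counts, doesn't apply because you take one mean per culture.

The weak input is the effect size, which imports a mutant's severity from a different assay. Being completely inactive by one measure doesn't fix a protein's position on another, and no sample size recovers a difference that isn't there. You have placed this mutant at the null level for PKA because it is there for transcription. Your expected effect could be too large by roughly the entire gap, and you might keep adding cultures to chase it.

This triple mutant can suppress the reporter even though it cannot induce Gli1. That is unexplained, and results across laboratories are mixed, so book a pilot first. Include null, wild-type, triple-mutant and A635S cells, check that ciliary SMO matches where expressed, and measure Gli1 mRNA alongside. A635S, engineered to turn the pseudosubstrate into a substrate, should show whether you can detect weakened suppression, although it may fall short of null. Then calculate replicates from the pilot's variation between cultures and the smallest reporter defect you care about, treating Gli1 as a separate outcome.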